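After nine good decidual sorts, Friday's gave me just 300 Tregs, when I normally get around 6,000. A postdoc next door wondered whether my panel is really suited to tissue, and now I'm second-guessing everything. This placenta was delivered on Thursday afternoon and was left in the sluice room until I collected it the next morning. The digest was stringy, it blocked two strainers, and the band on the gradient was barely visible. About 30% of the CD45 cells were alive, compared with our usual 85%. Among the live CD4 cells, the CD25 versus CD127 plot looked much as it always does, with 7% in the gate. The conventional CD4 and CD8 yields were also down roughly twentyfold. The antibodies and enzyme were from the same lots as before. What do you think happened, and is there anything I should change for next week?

The tissue almost certainly deteriorated during its night in the sluice room. Dying cells release DNA, which makes the digest stringy and traps surviving cells in clumps that are lost on the strainers and gradient. Your panel didn't cause this: every T cell subset fell about equally, the survivors stained normally, and you have nine good sorts behind you.

For next week, I'd change only the collection.

1. Ask the midwives to ring you at delivery, and aim to start within two to four hours. A labelled pot with your number on it makes that easier for them.
2. Arrange fridge space for late deliveries. Ideally, dissect and rinse the decidua that day and hold it at 4°C in RPMI with 10% serum and antibiotics. Flag these samples, as storage can alter expression.
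3. Record delivery, refrigeration and processing times, and decline anything left out overnight.

If a precious sample turns stringy again, add DNase I at about 50 to 100 µg/ml for ten minutes at 37°C before straining, in medium with calcium and magnesium and no EDTA. That frees trapped cells, though it won't rescue dead ones.

On the postdoc's question, some decidual Tregs express CD127, so a CD25 high, CD26 low gate may recover more of them. That may not hold everywhere, so if you ever consider switching, first compare both gates on spare cells stained for FOXP3 and Helios.

Leave Friday's cells out of the main analysis, since the survivors will be stressed and unrepresentative. With a fresh placenta, I'd expect your usual yield back.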